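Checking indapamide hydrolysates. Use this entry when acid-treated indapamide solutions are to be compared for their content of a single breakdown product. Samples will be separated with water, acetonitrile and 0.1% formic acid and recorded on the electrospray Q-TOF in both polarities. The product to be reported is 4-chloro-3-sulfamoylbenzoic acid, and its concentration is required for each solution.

Subtracting two hydrogens from this target's mass out of habit would put the extraction window in the wrong place. That extra trace is meant for impurity C in positive mode, where 147.0917 may outweigh 149.1073. The benzoic acid product needs only its usual ion.

1. Open the negative-mode data, because this product requires that polarity.

2. Extract [M−H]⁻ at m/z 233.9633, starting at ±0.003 Da to limit background.

3. Match the peak's retention time to a standard to establish identity.

4. Integrate that peak and report its concentration from the calibration curve.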